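As mean luminance rises, a stimulus designed to isolate rods gives an electroretinogram (ERG) impulse response that looks like an upside-down cone response. This happens with white noise stimuli in mice expressing human L-opsin. At about 0.16 to 0.6 photopic cd/m², the response has the normal rod shape: a trough and then a peak, both later than in the cone response, followed by a second trough. At about 2.5 to 10 cd/m², it is cone-like and inverted. Routine peak picking could then put misleading values into your rod amplitude and latency curves. Watch for this whenever you use silent substitution to follow rods into brighter light, especially if a trace starts with a peak.

1. Check your own system first, because results differ between labs. In a few animals, record rod-isolating and cone-isolating responses twice at your dimmest and brightest levels, with matched mean luminance and chromaticity. Cross-correlate each with the targeted pigment's excitation, keep the sign, and overlay the results on identically processed noise from a steady background.

2. If you find an inversion, locate the luminance where it starts. The first thing to try is classifying each trace by polarity before picking peaks. Compare it with the dimmest rod response and with a sign-flipped cone response from the same luminance. If you quantify the resemblance, use signed correlation, because r² hides inversion.

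3. Compare the repeats at each level. Raw rod-isolating recordings fall to noise as luminance rises, and repeats can disagree near 2.5 cd/m². Cross-correlation can recover weak signals, so judge whether the impulse response itself repeats and exceeds noise.

4. Leave inverted levels out of the rod amplitude and latency curves, and show their traces separately. This is a workable way to report them, though it is not known to be better than the alternatives.

The cause is unknown. One possible explanation is a sign-inverting interaction between rods and cones, perhaps through horizontal cells, and another is imperfect cone silencing. The luminances above apply to anaesthetized mice of this one line, so run the check with other lines, species or protocols too. Keep levels with a repeatable, normal rod shape in your rod curves, mark those at noise as undetectable, and report repeatable inversions separately without assigning a cause.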